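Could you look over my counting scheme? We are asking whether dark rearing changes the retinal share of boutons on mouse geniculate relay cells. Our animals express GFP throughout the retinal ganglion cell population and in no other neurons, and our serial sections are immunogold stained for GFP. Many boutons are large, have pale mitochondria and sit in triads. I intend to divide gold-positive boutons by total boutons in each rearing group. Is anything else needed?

Your scheme is sound. Triads would concern me if you were recognizing retinal boutons by size and mitochondrial pallor, because the interneuron dendritic terminals within them, known as F2 boutons, can have both traits and swell the count. Your gold marks a protein that only the ganglion cells make, so you can skip screening each bouton for incoming synapses or a dendritic parent.

Set a gold density threshold against background, and apply the same rule to both groups with the rearing condition concealed. Read each bouton over adjacent sections. Count positive boutons however small they are, and retain those without mitochondria. Then calculate positive boutons over total boutons for each animal, comparing like branch orders and dendrite types so that uneven sampling does not mimic a rearing effect.

How pale F2 mitochondria appear is not consistent between laboratories. If you ever add a cohort without immunogold, find out first by having someone grade known interneuron terminals blind. For these animals, start counting.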